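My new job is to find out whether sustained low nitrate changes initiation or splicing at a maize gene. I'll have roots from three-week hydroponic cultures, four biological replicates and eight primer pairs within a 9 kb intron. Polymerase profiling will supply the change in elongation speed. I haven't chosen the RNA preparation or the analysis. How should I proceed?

Those primers will count their sequence wherever it comes from. When an assay adds several pools together, the interesting one can change without leaving a recognisable mark. A carbon monoxide drug can work with no measurable rise in tissue gas, probably because the body's own variable stock hides the addition.

I want nascent RNA, which is most plentiful at the intron's 5' end, but I'll also detect excised lariats. Even urea-washed chromatin may keep some. If they decay slowly from 5' to 3', their gradient could cancel the nascent one, and I'd report faster splicing as lower initiation. Typical long mammalian introns seem unlikely to do this. For maize, I have only a suspicion drawn from another plant's gene.

I'll tile chromatin and total RNA from each harvest. First I'll plot control total RNA, calibrated across primer pairs. A downward profile means degradation exceeds elongation speed, so a treated/control total RNA ratio rising toward the 3' end would suggest slower splicing. An upward profile would make it suggest faster splicing. With elongation constrained, I'll fit both ratio profiles for initiation and splicing, including lariats and one retained fraction across conditions.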